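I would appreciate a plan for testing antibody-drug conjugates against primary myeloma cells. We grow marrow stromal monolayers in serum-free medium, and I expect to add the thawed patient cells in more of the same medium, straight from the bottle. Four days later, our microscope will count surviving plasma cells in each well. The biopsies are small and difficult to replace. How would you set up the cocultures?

Suspend the cells in stroma-conditioned medium. Primary leukemia cells added in fresh medium can detach stroma into uncountable clumps, and myeloma might too. Rinse separate, 70% confluent stromal dishes and incubate them in your serum-free medium for three days. Centrifuge that medium and use the supernatant immediately, undiluted. Leave the medium in the wells and gently add half its volume of suspension, giving one third conditioned medium. Evidence is thin and limited to leukemia, so compare both media on several samples, checking for fewer holes and for matching drug responses wherever both layers hold.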